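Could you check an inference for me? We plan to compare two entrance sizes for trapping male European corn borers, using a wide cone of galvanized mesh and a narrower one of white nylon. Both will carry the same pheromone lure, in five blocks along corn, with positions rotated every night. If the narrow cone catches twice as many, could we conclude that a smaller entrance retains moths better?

Most people would ask whether one design had the better spots, but nightly rotation deals with that. My difficulty is that your traps differ in appearance as well as shape. An animal flying up an odor plume may also be guided by what it sees, so the more conspicuous object can receive more visitors whatever its ability to hold them. Your narrow cone is also your bright one. You could credit the entrance for an effect of the fabric, and go on to build narrow metal traps that do no better.

In corn earworm, males appear to use brightness contrast at night. White nylon cones can catch over twice as many as bare wire ones, and covering the wire with white cheesecloth raises its catch, by a variable amount, possibly beyond that of nylon. Whether corn borers respond this way needs testing.

Build both sizes in wire, and run each both bare and wrapped in white cheesecloth. Cover cone and collector with the same weave and layers, leaving the openings free. Rotate all four and compare shares of each block's nightly catch. An entrance effect should show between traps with the same covering, while a benefit from wrapping should show between traps of the same size.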